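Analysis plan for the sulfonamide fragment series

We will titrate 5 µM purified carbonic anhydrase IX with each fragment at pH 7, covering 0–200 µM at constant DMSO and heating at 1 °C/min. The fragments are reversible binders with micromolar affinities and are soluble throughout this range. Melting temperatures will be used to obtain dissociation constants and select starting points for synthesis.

Certain reversible picomolar sulfonamides stop raising this enzyme's Tm at 1:1, which requires a fit anchored at that point and checked at a pH that weakens binding. Our fragments bind in the micromolar range, many orders of magnitude more weakly, so that problem does not apply. Points above one equivalent carry useful affinity information and will be retained. We will fit the standard ligand-depletion model to each complete titration, including its ligand-free Tm, and rank the fragments by the resulting Kd.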